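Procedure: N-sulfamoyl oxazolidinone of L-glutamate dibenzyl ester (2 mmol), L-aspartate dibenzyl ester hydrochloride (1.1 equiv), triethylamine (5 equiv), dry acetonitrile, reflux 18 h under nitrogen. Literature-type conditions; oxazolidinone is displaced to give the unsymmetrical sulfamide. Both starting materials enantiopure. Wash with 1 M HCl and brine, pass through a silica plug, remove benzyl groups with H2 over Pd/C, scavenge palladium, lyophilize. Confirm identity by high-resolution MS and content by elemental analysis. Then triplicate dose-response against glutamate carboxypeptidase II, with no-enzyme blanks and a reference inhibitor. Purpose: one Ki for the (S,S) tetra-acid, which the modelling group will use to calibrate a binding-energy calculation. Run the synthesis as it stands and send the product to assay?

The coupling itself is reasonable, so I would look at what else could travel through to the assay. The released oxazolidinone and triethylammonium salts should largely leave in the washes and silica plug, and appreciable residues would disturb the elemental analysis. Palladium could interfere with a zinc enzyme, but you scavenge it. Neutral hydrogenolysis should leave both the sulfamide and the stereocentres intact.

Triethylamine needs more thought. It is there to free the aspartate amine and promote displacement, but about four equivalents remain as free base for 18 hours at around 82 °C. Both amino acid units have an α-hydrogen next to an ester, and the electron-withdrawing sulfamoyl group adds to its lability. Reversible deprotonation could therefore epimerize the starting materials or the product. I can't say how much would occur, but enantiopure inputs don't exclude it, and conditions that give a good yield need not preserve configuration.

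Would you notice? The (S,R), (R,S) and (R,R) products have the same exact mass and elemental composition as (S,S), and a silica plug is unlikely to separate them. The blanks and reference inhibitor validate the assay, but a stereoisomer mixture can still give a clean, reproducible curve.

That matters because glutamate carboxypeptidase II recognizes its ligands stereoselectively, particularly in the glutamate pocket. A few percent of an inactive isomer would barely move the Ki, but extensive scrambling could shift it severalfold, and an epimer that binds more tightly could bias it the other way. The modellers would then calibrate one defined structure against the affinity of a mixture.

I would run the synthesis, but hold the product back from assay until its stereochemical purity is established. Use chiral HPLC, with a deliberately epimerized sample to show that the method resolves the isomers. If there is appreciable epimerization, isolate the (S,S) compound and confirm its configuration before measuring the Ki.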